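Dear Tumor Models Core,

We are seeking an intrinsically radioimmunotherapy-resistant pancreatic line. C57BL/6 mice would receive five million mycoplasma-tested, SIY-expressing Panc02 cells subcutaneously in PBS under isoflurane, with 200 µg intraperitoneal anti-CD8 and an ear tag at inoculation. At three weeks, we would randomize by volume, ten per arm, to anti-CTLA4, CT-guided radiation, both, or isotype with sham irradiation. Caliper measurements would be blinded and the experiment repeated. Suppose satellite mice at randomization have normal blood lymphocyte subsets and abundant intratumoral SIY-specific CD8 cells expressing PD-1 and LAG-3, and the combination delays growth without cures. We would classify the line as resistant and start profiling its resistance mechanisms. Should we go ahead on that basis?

Calling a line intrinsically resistant requires that treatment fail in a host capable of responding. Several alternative explanations are reasonably covered. CT guidance makes a missed tumor unlikely, randomization by volume balances tumor burden, and the growth delay shows that the combination has some activity. Wholesale loss of SIY is also less likely given the abundant SIY-specific infiltrate.

The anti-CD8 given at inoculation is harder to dismiss. Injecting five million antigen-bearing cells acts partly as a vaccination, because dying cells release antigen and prime CD8 responses during the first days. Later cures with radiation and checkpoint blockade can depend on that pre-existing immunity, including memory cells resident in the tumor. A 200 µg dose of depleting antibody would remove most CD8 cells during precisely this period. Even if intended only to improve engraftment, it could make an otherwise curable tumor appear resistant.

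The satellite findings do not exclude this. Normal blood subsets show that numbers have recovered and argue against continuing depletion, but they do not show that early priming occurred. Cells returning after depletion meet antigen in an established, suppressive tumor and may be abundant yet ineffective. PD-1 and LAG-3 are compatible with either activation or dysfunction. Since all four arms receive anti-CD8, none can expose its effect, and repeating the experiment would reproduce it. Profiling could then attribute to the cancer cells a state created by the host's pretreatment.

I would hold off on classification and make one change: repeat the treatment comparison with mice given either anti-CD8 or its isotype at inoculation, treating at comparable tumor volumes. Cures confined to undepleted mice would indicate resistance induced by early depletion, whereas failure in both groups would support profiling the line. I am confident the present design cannot separate these explanations, and consider the risk of misclassification substantial.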